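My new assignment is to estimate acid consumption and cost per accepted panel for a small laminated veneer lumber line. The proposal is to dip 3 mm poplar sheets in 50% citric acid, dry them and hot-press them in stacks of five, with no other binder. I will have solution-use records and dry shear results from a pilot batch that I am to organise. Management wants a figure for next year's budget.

Dipping wets both sides of every sheet, so each joint would bring two equally treated faces together. In poplar bonded with citric acid alone, such joints delaminate severely, whereas a treated face bonds well to a bare one. I could end up pricing a line that makes rejects.

The evidence for that failure is a brief observation without measurements. It could come from having acid on both sides or from having twice as much, so I can't assume that a weaker bath would solve it.

I'll instead spray about 134 g/m² of the 50% solution on one face of four sheets, mark them, dry them and stack them marks upward beneath an untreated fifth. That uses 536 g of solution, or 268 g of acid, per square metre of panel, before spraying losses.

I'll press one-face and two-face pilot panels identically and compare delamination and dry shear. Cost per accepted panel will be batch cost divided by the number passing. Unless two coated faces bond equally well, I am budgeting for one-face spraying.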